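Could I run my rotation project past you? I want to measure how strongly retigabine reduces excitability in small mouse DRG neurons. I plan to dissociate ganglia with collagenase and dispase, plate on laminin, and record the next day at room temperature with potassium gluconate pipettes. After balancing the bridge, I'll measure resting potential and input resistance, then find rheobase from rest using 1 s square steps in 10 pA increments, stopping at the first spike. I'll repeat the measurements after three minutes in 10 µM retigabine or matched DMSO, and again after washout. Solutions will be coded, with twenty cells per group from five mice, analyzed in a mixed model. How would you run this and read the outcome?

Retigabine shifts Kv7 channel opening toward more negative voltages, so responsive neurons should hyperpolarize, lose input resistance and need more current to fire. Many small DRG neurons express these channels, and three minutes at 10 µM should be enough with ordinary perfusion. Measuring from rest is appropriate because the hyperpolarization is part of the effect, and imposing a common potential would remove that contribution.

Kv7 currents can run down during whole-cell dialysis, but the matched DMSO group tracks baseline drift and washout tests reversibility. Recovery may be incomplete because the drug is lipophilic. The gluconate junction potential, roughly 15 mV, affects absolute voltages but cancels in paired differences. Retigabine also enhances GABA-A responses, which should matter little in perfused, dissociated neurons without added GABA.

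An ascending current series does assume that each failed step leaves the cell unchanged. Small DRG neurons have depolarized spike thresholds and rely heavily on Nav1.8, which can enter slow inactivation during long subthreshold pulses and take seconds or longer to recover. As a rough illustration, a rheobase rising from 100 to 300 pA means thirty steps in drug against ten at baseline. If the sweeps were closely spaced, accumulated inactivation could exaggerate the shift, and the shorter vehicle series would not reproduce it. Stopping at the first spike avoids the effects of repeated firing, but the interval between sweeps is unspecified.

The design is very probably sound and can go ahead with one precaution: leave roughly ten seconds between steps as threshold approaches, using the same rule in both groups. A rheobase increase beyond the DMSO change, accompanied by hyperpolarization, lower input resistance and some recovery on washout, would give good confidence that retigabine reduces excitability in a manner consistent with Kv7 opening. Weak responses in some cells would be unsurprising in this mixed population.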